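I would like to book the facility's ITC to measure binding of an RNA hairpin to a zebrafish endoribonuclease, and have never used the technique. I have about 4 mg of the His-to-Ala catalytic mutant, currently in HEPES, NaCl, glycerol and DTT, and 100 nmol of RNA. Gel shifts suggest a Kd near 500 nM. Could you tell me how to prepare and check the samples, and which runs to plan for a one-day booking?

Plan on 15 µM protein in the cell and 150 µM RNA in the syringe, which suits a Kd near 500 nM. A small-cell instrument needs about 300 µL and 70 µL respectively, so each run uses roughly 10 nmol of RNA and 0.23 mg of a 50 kDa protein. Check the model when booking, because a 1.4 mL cell would stretch your RNA to only two or three runs at half these concentrations.

Gel-filter the protein. Fold the RNA while dilute by heating to 95 °C for two minutes and snap-cooling, then concentrate it. Dialyse both overnight in the same beaker, using a membrane that retains the hairpin, against RNase-free 20 mM HEPES pH 7.5, 150 mM NaCl (or your gel-shift salt) and 0.5 mM TCEP. DTT disturbs the baseline, and mismatched glycerol produces large heats, so keep glycerol only if needed, at 5% or less. Include magnesium if binding requires it, and save 50 mL of dialysate for dilutions and rinsing.

Afterwards, spin both samples and measure concentrations by absorbance. A protein A260/A280 near 0.6 indicates little bound nucleic acid, and a native gel will reveal hairpin dimers. Before the booking, incubate a few microlitres of the mixture at ITC concentrations for two hours and run a denaturing gel, since residual activity invisible in gel shifts can matter here. If it is cleaved, try repurifying the protein or using a noncleavable RNA.

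On the day, run water into water, RNA into buffer, and then three binding titrations, allowing 60 to 90 minutes each with cleaning. Use 25 °C, 750 rpm and a discarded 0.4 µL injection followed by eighteen of 2 µL, 150 seconds apart.

Inspect the first titration before repeating it. If heats are tiny, try 15 °C or double both concentrations. If stoichiometry is far from the expected value, suspect concentrations or folding. Should the protein precipitate, fluorescence anisotropy needs much less of it.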